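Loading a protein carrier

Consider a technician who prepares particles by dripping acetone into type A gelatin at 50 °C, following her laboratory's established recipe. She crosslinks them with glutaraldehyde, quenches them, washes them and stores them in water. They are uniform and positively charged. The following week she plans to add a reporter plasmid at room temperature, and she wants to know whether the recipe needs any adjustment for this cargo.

She can keep her recipe. Heat causes trouble when dissolved gelatin and plasmid assemble directly into particles in water. In that process, mixing at 55 °C gives large, uneven complexes, so both solutions are first brought to about 37 °C. Her particles, however, were formed with acetone and fixed before meeting any DNA, so the plasmid never encounters hot, dissolved gelatin. She should load them as usual by adding plasmid at several mass ratios, incubating at room temperature, and checking size, surface charge and the unbound DNA left after centrifugation.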